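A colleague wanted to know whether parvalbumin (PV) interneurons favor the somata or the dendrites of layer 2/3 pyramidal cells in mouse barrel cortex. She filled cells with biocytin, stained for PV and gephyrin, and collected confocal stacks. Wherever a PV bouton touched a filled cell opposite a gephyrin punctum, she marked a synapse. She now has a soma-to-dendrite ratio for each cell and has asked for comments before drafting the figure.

Most people would confirm contacts with gephyrin, just as she did. However, it is undetectable at roughly a fifth to a third of somatic PV synapses and only about a tenth of dendritic ones, so her ratio is probably 10–25% too low. Sharper images would leave the same exclusion in place.

I recommend staining further filled cells for PV, VGAT and the GABA-A receptor α1 subunit. She should accept a touching PV bouton when it contains VGAT and lies within 0.15 µm, edge to edge in 3D, of an α1 punctum on that cell's surface. Missing gephyrin should never disqualify it.

Next she needs to measure misses separately for soma and dendrites, using synapses identified independently, ideally by electron microscopy. She can estimate chance appositions by shifting the receptor channel, subtract them, and divide each count by its compartment's detection rate. This matters because the expected losses rest on few mice and the completeness of α1 is unmeasured. The figure should show both total and receptor-confirmed contacts.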